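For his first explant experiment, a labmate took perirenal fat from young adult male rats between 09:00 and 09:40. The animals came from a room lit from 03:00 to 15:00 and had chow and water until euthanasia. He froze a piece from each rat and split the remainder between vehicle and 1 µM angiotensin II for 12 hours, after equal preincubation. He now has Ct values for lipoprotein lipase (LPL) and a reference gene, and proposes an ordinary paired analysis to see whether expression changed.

His plan is sound. Morning dissection causes trouble when it falls near lights-on, because perirenal fat then has little phospholipase C β4, the relay through which angiotensin II lowers LPL. Tissue taken in the middle of the dark period or from fasted donors can likewise fail to respond. Here, however, the lights came on at 03:00, so his 09:00 start was six hours into the light phase, and the rats had food throughout. He collected at the recommended time and has no reason to reschedule.

He can analyze the data as he intended.

1. He should confirm that technical replicates agree, that negative controls are clean and that the reference gene is steady across treatments. Both assays should amplify with close to a doubling per cycle.
2. He should average the technical replicates and calculate ΔCt for each sample by taking the reference Ct away from the LPL Ct.
3. Within each rat, he should take the vehicle ΔCt away from the treated ΔCt. This gives one ΔΔCt per animal, with positive values indicating suppression.
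4. He should calculate the mean ΔΔCt and its 95% confidence interval, and test the mean against zero. This is equivalent to a paired t test on ΔCt. The sample size is the number of rats, however many wells he used.
5. He should convert the mean and both confidence limits to fold changes with 2^(−ΔΔCt). A ΔΔCt of one corresponds to a halving.
6. He should report the depot, light schedule, collection times and food access, and note that 1 µM greatly exceeds circulating concentrations.

A decrease can be read as suppression under these culture conditions. If he finds none, the width of the interval will show how large an effect he could have missed, and the frozen tissue is available for checking the relay protein. The 09:00 start gives him no grounds to discount either outcome.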